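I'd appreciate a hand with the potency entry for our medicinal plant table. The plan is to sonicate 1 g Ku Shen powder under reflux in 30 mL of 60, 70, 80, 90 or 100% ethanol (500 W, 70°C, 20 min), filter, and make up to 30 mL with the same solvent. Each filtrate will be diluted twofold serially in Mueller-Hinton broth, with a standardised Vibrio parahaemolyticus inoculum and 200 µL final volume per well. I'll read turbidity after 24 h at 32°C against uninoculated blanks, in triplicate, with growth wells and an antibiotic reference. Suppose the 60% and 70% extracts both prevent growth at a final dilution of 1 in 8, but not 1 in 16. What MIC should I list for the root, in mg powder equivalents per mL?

I start with 1 g in 30 mL, or 33.3 mg powder equivalents per mL, which gives 4.2 mg/mL at 1 in 8 and 2.1 mg/mL at 1 in 16.

But the ethanol is never removed. The 60% and 70% extracts leave 7.5% and 8.75% ethanol in the clear wells, against 3.75% and 4.4% in those that grow. I would expect ethanol alone to stop Vibrio growth at roughly 5 to 7%, right between those dilutions. Evaporation from a covered plate is unlikely to remove it quickly enough. Ku Shen does contain antibacterial prenylated flavonoids, but an inactive powder could give this same result, and none of your controls would reveal the difference.

I wouldn't list an MIC for the root from these data, because the apparent 4.2 mg/mL most likely reflects the solvent. Enter it as "not determined, confounded by ethanol". To get a usable value, dry the filtrates, redissolve them so that the wells contain no more than about 1% DMSO or ethanol, and repeat alongside a matched solvent-only dilution series.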